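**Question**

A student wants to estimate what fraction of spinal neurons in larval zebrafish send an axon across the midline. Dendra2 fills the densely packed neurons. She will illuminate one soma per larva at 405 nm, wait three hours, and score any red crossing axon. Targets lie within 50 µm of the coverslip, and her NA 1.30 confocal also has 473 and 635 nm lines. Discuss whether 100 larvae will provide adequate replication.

**Model answer**

The calculation treats one aimed exposure as one sampled object. However, a reaction driven by a single beam can occur throughout the illuminated cone, so in a crowded volume each exposure may sample several objects.

Here, neurons at other depths will also turn red, and a crossing axon from any of them makes the larva positive. The fraction will be overestimated. More larvae would merely tighten the interval around the wrong value.

She should first change to primed conversion, which works on her confocal without beam-separating optics. It restricts conversion to about 4–8 µm axially in gels, probably because two colours have to meet. She should scan a 4–5 µm circle within the soma at 2 µs per pixel, with 473 nm at 2–4 µW and 635 nm at 1–2 mW on together.

A hundred valid larvae would give a 95% interval of at most about ±10 percentage points. Since the success rate in animals is unknown, she needs a pilot to set the number to mount, counting as replicates only those with one red soma in side views.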